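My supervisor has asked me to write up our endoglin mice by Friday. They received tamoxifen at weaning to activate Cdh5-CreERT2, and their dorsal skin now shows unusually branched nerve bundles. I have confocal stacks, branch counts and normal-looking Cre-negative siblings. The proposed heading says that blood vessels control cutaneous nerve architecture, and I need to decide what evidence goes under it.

Ordinarily I would confirm deletion in endothelium and credit the vessels, but that overlooks the perineurium. These nerve sheath cells express VE-cadherin and recombine with our driver, and losing a receptor can change how their nerves branch. Whether endoglin acts there needs testing.

Friday's heading will therefore name Cdh5-expressing cells. I will propose deletion with Krt19-CreERT, which spares skin vessels, comparing reporter-labeled nerves in mutants and controls matched for hair stage. Similar branching would implicate perineurium, though sparse deletion could hide an effect. The vascular heading must await a driver that verifiably spares the sheath.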